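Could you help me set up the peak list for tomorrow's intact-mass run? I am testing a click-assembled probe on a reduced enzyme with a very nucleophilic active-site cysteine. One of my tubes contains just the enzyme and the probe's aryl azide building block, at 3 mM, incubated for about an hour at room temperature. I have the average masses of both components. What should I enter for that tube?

Most people would enter only the unmodified enzyme, reasoning that azides need copper and an alkyne. Under your conditions, however, a reactive thiol can attack an aryl azide by itself. Enter three masses: the reduced enzyme, the enzyme plus the azide minus 28.01 Da for a sulfenamide, and the enzyme minus 32.06 Da for sulfur loss. Make sure the deconvolution extends below the parent. There is too little evidence to predict their proportions, so measure them, and verify that both new peaks are missing from vehicle-only and thiol-blocked samples.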